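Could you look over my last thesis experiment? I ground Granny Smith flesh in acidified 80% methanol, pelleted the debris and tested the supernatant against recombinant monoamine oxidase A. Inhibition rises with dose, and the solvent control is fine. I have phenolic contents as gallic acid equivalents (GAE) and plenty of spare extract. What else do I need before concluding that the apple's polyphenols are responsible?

Separate the extract's protein from its polyphenols and test each on the enzyme. Apple thaumatin-like protein remains soluble through your procedure, and that fraction inhibits monoamine oxidase A at low micromolar levels. Your solvent control cannot detect this, and either inhibitor would give a dose response.

1. See what you have. Load the equivalent of 20–35 mg of flesh on a reducing 15% SDS-PAGE gel, with sample buffer as the negative control. Coomassie should reveal a major band around 33 kDa, above the predicted 26 kDa. Identification requires mass spectrometry.

2. Quantify protein by Bradford and phenolics by Folin–Ciocalteu. Compare the Bradford value with the band, as phenolics distort it.

3. Inject 1 mL onto a 120 mL Superdex 75 column. Run 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl at 1 mL/min, follow absorbance at 280 nm and save the protein near 0.6 column volumes.

4. Carry on through the polyphenol peaks at roughly 0.9 and 1.3 volumes. The resin retains more, so inject 1 mL of 1 M NaOH. Neutralise that eluate quickly, because alkali damages phenolics.

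5. Verify by gel that these pools have lost the band, then repeat their Folin measurements. If you have no column, ultrafiltration or solid-phase extraction may serve, provided you demonstrate both protein removal and phenolic recovery.

6. Determine IC50 values for the starting extract and every fraction, each with its own buffer blank. Use protein concentration for the protein and GAE for the polyphenols.

7. For a rough protein share, multiply the crude IC50 by the molar ratio of protein to GAE and divide by the protein IC50. This presumes additivity, so rest your conclusion on step 6.

Inhibition by the band-free pools would support a claim about polyphenols. Bear in mind that bound phenolics might contribute to the protein fraction's effect, and that this behaviour is documented for just one cultivar in vitro.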